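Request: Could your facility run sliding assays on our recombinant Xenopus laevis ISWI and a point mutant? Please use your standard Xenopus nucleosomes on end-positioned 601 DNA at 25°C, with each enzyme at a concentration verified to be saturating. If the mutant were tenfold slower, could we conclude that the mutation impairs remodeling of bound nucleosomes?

Reply: Weaker binding is the obvious objection, but saturation takes care of that.

A stock substrate can also distort results when it comes from a different organism than the enzyme, because the two may fit imperfectly. Budding yeast INO80 slides frog nucleosomes about 45-fold more slowly than yeast ones in the cold, probably because they favor its ground state. That problem requires a species difference, however, and your ISWI comes from the same frog as our histones.

You could therefore conclude that the mutation impairs remodeling under these conditions. Histones should match the enzyme, and ours already match yours. We will use the standard nucleosomes, run both proteins side by side at 25°C, and send you the fitted rate constants.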